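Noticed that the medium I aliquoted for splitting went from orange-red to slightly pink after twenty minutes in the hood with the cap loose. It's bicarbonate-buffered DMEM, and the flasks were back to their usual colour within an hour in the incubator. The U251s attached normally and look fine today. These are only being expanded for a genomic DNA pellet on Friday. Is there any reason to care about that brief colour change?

No, that is normal. With the cap loose, CO2 escaped from the bicarbonate-buffered medium, so the pH rose and the phenol red turned pinker. The incubator's CO2 then reversed it. Your U251s attached and look healthy, and such a brief shift won't affect their genomic DNA, so carry on and pellet them on Friday.

Any leftover medium is fine to use too. Just tighten the cap between pipetting steps, as small aliquots with plenty of headspace lose CO2 quickly.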